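To learn where membrane-damaging amyloid clusters come from, biochemists block their formation on fibrils and see how much damage disappears. But the inhibitor can also neutralise finished clusters that arose from free protein, and those get credited to the fibril route.

Now take mouse heart cells. Blocking the late sodium current should shorten each electrical beat, yet the blocker ranolazine lengthens it, probably by affecting other currents. The current's role seems reversed. In both fields, you see the sum of a drug's actions and attach one name to it.

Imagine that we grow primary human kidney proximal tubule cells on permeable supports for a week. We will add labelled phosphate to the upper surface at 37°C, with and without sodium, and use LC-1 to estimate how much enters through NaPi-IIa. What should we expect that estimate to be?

Our drug is LC-1, and our summed signal is phosphate entry. Although published as a NaPi-IIa inhibitor, it also blocks the other SLC34 transporters, NaPi-IIb and NaPi-IIc. They move phosphate the same way, so we should suspect an overestimate, as with amyloid, and no reversal. In human kidney vesicles the excess is roughly 20–40 percentage points. Culture changes which transporters cells make, so I can't promise you that size here.

We settle it with three sets of wells: vehicle, the selective NaPi-IIa inhibitor BAY-767, and LC-1. Match the solvent, titrate both drugs in these cells, stay within linear uptake, and subtract the sodium-free values. Check that leucine uptake is spared. The drop from vehicle to BAY-767 estimates NaPi-IIa, the further drop to LC-1 estimates NaPi-IIb/c, and what survives full block by LC-1 is transport outside the family.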